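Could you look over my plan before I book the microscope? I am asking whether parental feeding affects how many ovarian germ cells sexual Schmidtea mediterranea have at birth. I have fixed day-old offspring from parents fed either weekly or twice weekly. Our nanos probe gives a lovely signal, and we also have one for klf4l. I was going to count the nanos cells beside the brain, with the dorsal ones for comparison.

Add a piwi-1 probe and DAPI to both groups, then score cells showing nanos and piwi-1 around one nucleus in the same optical slice. Beside a hatchling's brain, only about two-fifths of nanos cells qualify. The others are likely somatic, so your plan would overcount roughly 2.5-fold, although your dorsal male numbers would be fine. Leave klf4l out of the definition, as almost half the female germ cells lack it. Evidence for these fractions is slim and feeding might shift them, so double-label every animal and check that adjacent neoblasts stain well.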